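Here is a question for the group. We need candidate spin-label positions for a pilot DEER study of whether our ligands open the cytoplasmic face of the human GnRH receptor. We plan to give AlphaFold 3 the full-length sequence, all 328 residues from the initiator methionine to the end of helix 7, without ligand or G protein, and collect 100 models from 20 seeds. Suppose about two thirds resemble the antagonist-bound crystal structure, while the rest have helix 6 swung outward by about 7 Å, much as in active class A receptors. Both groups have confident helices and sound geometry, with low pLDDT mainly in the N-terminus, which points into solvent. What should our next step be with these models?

Start with what the models give you. There are two well-formed arrangements, differing by about 7 Å at the very place you want to measure. Confident helices tell us that the predictor is sure of the local structure, but they cannot tell us that the receptor adopts it. Likewise, the split of two thirds to one third reflects the program's sampling and should not be read as an equilibrium.

Could something in the input have pushed helix 6 outward for the wrong reason? A flexible N-terminus might settle into the binding pocket and imitate a peptide agonist, but yours points into solvent. A C-terminal tail might fold into the cytoplasmic cavity and imitate a G protein, but this receptor ends at helix 7. You supplied no other chain, so there is no obvious wedge.

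The program may simply be borrowing the active shape of other class A receptors. That would matter if you were claiming to have discovered a state. For choosing label sites, a plausible family-like opening is just the hypothesis you need, and more seeds would not tell you whether it is real.

Now consider the measurement. DEER reports distances between unpaired electrons at the ends of flexible side chains, so a 7 Å backbone movement can shrink or vanish if the labels point unfavourably. Any labelled native cysteine will contribute distances too. Both problems can be handled in designing the pilot.

I would therefore go ahead and select sites using both groups of models. Simulate label rotamers at outward-facing positions near the cytoplasmic end of helix 6, paired with positions on helices 2 or 4 that barely move. Take forward two or three pairs, within roughly 25 to 50 Å, whose predicted distributions separate most clearly, avoiding conserved motifs. At the bench, confirm that the background construct takes up negligible label and that the labelled mutants retain their ligand responses. I am fairly confident that these models are good enough for this purpose, while the actual size of any opening remains for DEER to establish.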